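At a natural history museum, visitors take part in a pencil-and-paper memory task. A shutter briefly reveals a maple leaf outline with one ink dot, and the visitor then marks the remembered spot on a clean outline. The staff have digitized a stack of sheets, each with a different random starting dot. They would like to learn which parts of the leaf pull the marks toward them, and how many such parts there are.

Each mark arises from a noisy memory combined with an expectation. A dot at x leaves a trace m with probability p(m|x). Suppose visitors share a prior π over positions and draw their response r from the posterior:

p(r|m) = p(m|r)π(r)/p(m), where p(m) = ∫p(m|x)π(x)dx.

The attracting regions are the high parts of π. One reproduction moves uniform dots only slightly toward them. Fitting K prototypes replaces π with K points, so it cannot discover additional regions or describe ridges. Assigning one point to each leaf tip still assumes K.

To recover π itself, write one reproduction as

T(r|x) = ∫p(r|m)p(m|x)dm.

Averaging over targets drawn from π gives

∫T(r|x)π(x)dx = ∫p(r|m)p(m)dm = π(r).

Thus reproduction leaves π unchanged, and repeated reproduction approaches it, provided that chains can reach every region.

The procedure follows. Print about 500 uniformly scattered starting dots, one per sheet. Allow a second's look and a second's pause, then present the clean outline at a random offset. Reprint each mark for a fresh visitor, through roughly 20 handovers, adding more if the distribution is still moving. From the N final marks, calculate

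π̂(z) = (1/N) Σᵢ Normal(z; rᵢ, h²I),

with h near 0.025 of image size. Expect ridges and peaks of unequal strength near the margin and its points. Describe their position, weight and shape, and count those that persist across split halves and nearby values of h. The count remains conditional on h and on shutter time.

The assumptions need checking, especially on paper, where these settings may need adjustment. Single-person chains test the shared prior, and interleaved random sheets test carryover. Unbiased marks can also pile up where noise is small, so confirm that nearby errors share a direction beyond chance, and assess precision with same-or-shifted judgments on a grid. The result describes visitors collectively, over delays of seconds.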